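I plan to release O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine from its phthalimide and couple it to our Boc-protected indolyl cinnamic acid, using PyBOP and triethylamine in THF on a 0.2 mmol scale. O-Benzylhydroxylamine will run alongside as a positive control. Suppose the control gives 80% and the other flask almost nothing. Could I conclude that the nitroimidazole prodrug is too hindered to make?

Your control shares everything with the test except the one component that you must prepare specially. A control like that vouches for the shared ingredients only. If the unshared one breaks down before it reacts, the empty flask looks just as it would if the target were inaccessible.

The benzyl result would clear your acid, PyBOP and solvent. It would say nothing about the nitroimidazolyl hydroxylamine, which is known to be unstable, although its rate and manner of decay are not established. Blaming hindrance would lead you to drop a compound that can be made.

Reach it by a route that avoids that reagent. Convert your protected acid to the hydroxamic acid with carbonyldiimidazole and hydroxylamine hydrochloride. Treat this with 1.0–1.1 equivalents of sodium hydride in dry DMF for 20 minutes at −5 °C, working small and never heating, because the mixture can run away. Add a matching amount of the chloromethyl nitroimidazole, handled as a potent alkylator, and allow 18 hours at room temperature. Expect about 70–85% of the O-alkyl product.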